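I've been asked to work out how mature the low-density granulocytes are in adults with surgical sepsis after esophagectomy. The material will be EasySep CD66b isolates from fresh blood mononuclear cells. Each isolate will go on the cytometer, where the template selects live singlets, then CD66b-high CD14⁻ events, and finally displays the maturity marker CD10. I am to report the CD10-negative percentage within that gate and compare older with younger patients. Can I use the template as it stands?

The thing to settle is which cells end up in my denominator. In adults with surgical sepsis, EasySep CD66b isolates from fresh mononuclear cells contain CD14⁺ monocytic cells with weak CD66b as well as the strongly stained granulocytic cells. That causes trouble when someone measures the whole isolate and calls the answer granulocytic. If I were scoring every CD66b-positive event, monocytic cells lacking CD10 would pass for immature granulocytes.

But I will be reading CD10 cell by cell, after the template has already required high CD66b and no CD14. The monocytic cells fall outside that gate, so they enter neither my numerator nor my denominator. It makes no difference how they come by their weak CD66b, or whether older patients have more of them. I'm also making no claim about the tube as a whole.

The template suits the question. I'll run it unchanged, report the CD10-negative percentage among CD66b-high CD14⁻ cells, and compare the two age groups as requested.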